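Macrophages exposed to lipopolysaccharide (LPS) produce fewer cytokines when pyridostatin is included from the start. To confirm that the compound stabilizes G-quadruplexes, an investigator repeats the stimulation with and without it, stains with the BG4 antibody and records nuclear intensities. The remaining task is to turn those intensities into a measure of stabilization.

Dividing one group by the other could wrongly label the compound inactive. Write the observed difference as G − E, where G is the signal pyridostatin adds and E is the portion LPS erases. With concurrent or prior LPS, E can equal G, leaving zero even while cytokines are suppressed.

Omitting LPS makes E zero and isolates G. Therefore, stain resting cells given ligand or vehicle, at the same dose and duration as before. Stabilization is supported when mean ligand intensity divided by mean vehicle intensity exceeds one across three independent experiments.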